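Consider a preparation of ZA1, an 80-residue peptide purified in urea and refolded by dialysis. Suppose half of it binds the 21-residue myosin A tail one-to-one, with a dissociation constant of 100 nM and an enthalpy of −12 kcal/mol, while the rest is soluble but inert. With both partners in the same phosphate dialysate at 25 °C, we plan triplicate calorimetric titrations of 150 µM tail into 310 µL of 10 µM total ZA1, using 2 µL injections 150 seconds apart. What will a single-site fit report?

The cell contains 3.1 nmol of ZA1, of which 1.55 nmol can bind. Each injection delivers 0.3 nmol of tail, so the early injections release about 3.6 µcal each and equivalence arrives near the fifth. Active sites are at 5 µM, fifty times the dissociation constant, which gives a well-defined sigmoidal transition.

Diluting the tail also produces some heat, but to distort the fit it would have to rival the binding signal or vary substantially during the titration. A short peptide at 150 µM in matched dialysate should contribute roughly tenths of a microcalorie or less, almost constant between injections. This appears as the plateau after saturation and is removed as an offset.

The inert material affects only the apparent stoichiometry. Enthalpy is measured per mole of injected tail that binds, and the fitted site number absorbs the overestimate of active ZA1. The fit will therefore report about 0.5 sites per ZA1, a dissociation constant near 100 nM and an enthalpy near −12 kcal/mol.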